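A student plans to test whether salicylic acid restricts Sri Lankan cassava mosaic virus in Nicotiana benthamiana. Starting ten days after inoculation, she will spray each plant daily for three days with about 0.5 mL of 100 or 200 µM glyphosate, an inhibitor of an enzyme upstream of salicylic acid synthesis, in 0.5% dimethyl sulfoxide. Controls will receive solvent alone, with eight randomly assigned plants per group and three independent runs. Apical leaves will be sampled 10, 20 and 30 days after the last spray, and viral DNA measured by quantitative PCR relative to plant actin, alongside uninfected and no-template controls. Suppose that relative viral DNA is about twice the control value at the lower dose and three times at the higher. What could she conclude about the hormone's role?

Let's follow what touches the plants. Spraying and 0.5% dimethyl sulfoxide may cause mild stress, but both groups receive them, so neither readily explains the difference.

Glyphosate does much more. It blocks EPSP synthase, restricting the chorismate needed for salicylic acid, but also for aromatic amino acids, folate, auxin, lignin and flavonoids. Is our dose too small to matter? We apply roughly 25 or 50 µg per plant, probably sublethal, but glyphosate concentrates in the growing tips that we sample. Any blockade sufficient to lower the hormone also restricts those other branches, so yellowing and slowed growth are plausible.

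That reaches our measurement too. The virus depends on host replication machinery, and we divide its DNA by host actin DNA. Altered cell division and leaf development could plausibly shift this ratio twofold or threefold, with a dose response and clean PCR controls.

We can conclude that glyphosate raises relative viral DNA, but cannot attribute that to salicylic acid, which she has not measured. She should confirm that the hormone falls and test whether restoring it reverses the increase, alongside an aromatic amino acid supplement. NahG plants, which degrade salicylic acid, would provide a more specific test.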